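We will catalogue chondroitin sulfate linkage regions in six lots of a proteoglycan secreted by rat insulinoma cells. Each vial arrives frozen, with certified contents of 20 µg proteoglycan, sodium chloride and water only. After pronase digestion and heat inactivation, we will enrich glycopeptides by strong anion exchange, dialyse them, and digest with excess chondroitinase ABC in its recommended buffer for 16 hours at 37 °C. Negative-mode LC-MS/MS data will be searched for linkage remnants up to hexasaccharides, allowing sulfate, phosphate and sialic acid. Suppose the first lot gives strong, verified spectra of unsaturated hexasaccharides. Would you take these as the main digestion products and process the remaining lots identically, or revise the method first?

Start with what the enzyme should leave behind. Chondroitin sulfate is attached to serine through four sugars: xylose, two galactoses and glucuronic acid. Chondroitinase ABC removes the repeating disaccharides but ordinarily leaves the innermost one on this linker. Its cleavage creates a double bond in the terminal uronic acid, so an unsaturated hexasaccharide on a short peptide is the expected end product.

Strong spectra alone do not prove that a product dominates, because a search ending at six sugars cannot report longer remnants. We should therefore ask whether anything here would stall digestion. Zinc can inhibit this enzyme, and insulin-producing cells are rich in it, but your vials are certified to contain only proteoglycan, sodium chloride and water. Salt from the vial or the anion exchange step is removed by dialysis. Pronase could attack the chondroitinase, but it is heated first and the glycopeptides are then purified. With only 20 µg of starting material, excess enzyme, the right buffer and 16 hours, there is no specific reason to expect a large hidden pool of longer chains.

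Next consider whether the method would misrepresent the products. Any trimming down to four sugars falls within your search. Negative mode suits these acidic molecules, and sulfate, phosphate and sialic acid cover the principal expected modifications. Fragmentation in the instrument can shorten sugars, but it is a much less likely source of strong, verified unsaturated hexasaccharides than the enzyme you added to make them.

Take the unsaturated hexasaccharides as the main linkage-region digestion products and process the other five lots identically. I am quite confident in this reading, because it matches the enzyme's normal endpoint and nothing in your preparation points to incomplete digestion.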